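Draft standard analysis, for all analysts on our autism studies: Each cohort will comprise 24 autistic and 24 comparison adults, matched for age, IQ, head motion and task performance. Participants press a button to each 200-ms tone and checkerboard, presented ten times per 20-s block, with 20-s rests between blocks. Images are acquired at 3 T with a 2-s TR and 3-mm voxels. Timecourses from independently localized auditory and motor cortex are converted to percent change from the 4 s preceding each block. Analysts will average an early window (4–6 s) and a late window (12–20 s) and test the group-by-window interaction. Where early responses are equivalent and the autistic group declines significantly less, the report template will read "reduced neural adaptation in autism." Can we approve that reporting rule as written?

The rule treats a decline in BOLD signal as a decline in neural activity. That reading is safest when conditions are compared within the same people, so that the vascular response is shared. Here the comparison is between populations, and equal hemodynamics becomes an assumption.

Motion, IQ and performance are matched, which makes them weak alternative explanations, and independent localization avoids circular selection. A 2-s TR samples the early window sparsely, but does so in both groups. A simple difference in vascular gain would scale both windows, so equivalent early responses argue against that too.

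A difference in the shape of the vascular response is harder to dismiss. At 4 to 6 s, the signal mostly reflects the rising positive response to the first stimuli. By 12 to 20 s, it also contains their delayed undershoots, summed with the responses to later stimuli. A group with a smaller undershoot could therefore show the same early signal and less decline with identical neural activity during the block. The undershoot can have vascular and metabolic as well as neural origins, and none of the matching constrains it. The baseline, taken 16 to 20 s after the previous block, may also contain some unrecovered undershoot.

Finding the effect in both auditory and motor cortex would not resolve this, since a vascular difference could be widespread, and further cohorts would repeat the ambiguity. Nothing here shows that the groups do differ vascularly, but it is clear that this analysis cannot separate that possibility from adaptation.

The rule should not be approved as written. The analysis can stay, with the template changed to "a smaller within-block decline in the BOLD response in the autistic group." Any claim of reduced neural adaptation should require a corresponding result from EEG or MEG with the same stimulus trains.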